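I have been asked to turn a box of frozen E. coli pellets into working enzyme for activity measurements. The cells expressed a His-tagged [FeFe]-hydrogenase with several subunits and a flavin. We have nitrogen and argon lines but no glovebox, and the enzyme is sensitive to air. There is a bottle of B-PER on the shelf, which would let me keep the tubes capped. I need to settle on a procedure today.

Detergent could give me purifiable protein with nearly all its activity gone. I will sonicate instead, keeping the sample cold, in buffer containing 1 mM dithiothreitol and 2 mM flavin mononucleotide. Nitrogen-saturated buffers and argon over the pellets, suspensions and extracts can be enough protection, so air should not drive my choice. Detergent tolerance varies and is poorly mapped, so I will judge both extract and eluate by activity per milligram. If my resin tolerates dithionite, I will also compare buffers with and without it, freshly added.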